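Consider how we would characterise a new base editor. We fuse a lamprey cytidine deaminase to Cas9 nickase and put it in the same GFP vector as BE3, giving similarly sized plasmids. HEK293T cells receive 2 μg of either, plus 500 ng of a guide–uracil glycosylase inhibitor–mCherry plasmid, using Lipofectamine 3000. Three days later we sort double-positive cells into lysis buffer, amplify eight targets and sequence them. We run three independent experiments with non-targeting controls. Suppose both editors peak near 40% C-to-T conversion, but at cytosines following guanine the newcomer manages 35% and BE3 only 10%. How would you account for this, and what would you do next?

The useful clue is that the gap depends on the neighbouring base. BE3 uses rat APOBEC1, which favours cytosines after thymine and works poorly after guanine. A lamprey deaminase has different substrate-binding loops and need not share that preference.

I did consider whether sorting flatters the newcomer. It will raise editing above that in unsorted cultures, but both editors have the same vector, similar plasmid sizes and the same selection. A delivery advantage would have to produce a 3.5-fold gap at GC while leaving the peaks equal. That would take saturation at good sites plus considerably more of the new editor, which is unlikely with comparable GFP gates. Sorting mainly means that your percentages describe transfected cells.

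A shifted editing window deserves a look too, since eight targets supply few GC sites, and they could happen to lie at BE3's margins. Your existing reads can address this: if BE3 is poor at GC within protospacer positions 4–8, while editing TC well at equivalent positions, the window cannot explain it.

I would read this as an editor with similar peak activity to BE3 and much less aversion to a preceding guanine, making it the better candidate for GC targets. Next, plot editing by position and preceding base, then test more targets with AC, CC, GC and TC at matched positions, including a lower plasmid dose. After that, compare indels, C-to-A and C-to-G products, bystander edits, and DNA and RNA off-target editing, since broader context tolerance may also expose more unintended cytosines.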